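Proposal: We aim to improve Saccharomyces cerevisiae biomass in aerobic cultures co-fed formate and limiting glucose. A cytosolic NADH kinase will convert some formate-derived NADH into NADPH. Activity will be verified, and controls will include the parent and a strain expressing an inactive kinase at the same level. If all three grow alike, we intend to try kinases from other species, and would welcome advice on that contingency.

Review: Most readers will ask about the burden of making another protein, which the inactive control already measures. It cannot measure a price attached to the reaction itself. Such a price appears and disappears together with the benefit, so switching activity off, or swapping one catalyst for another, may never separate them.

Besides using ATP, this reaction enlarges NADPH supply in cells whose complex IV is exposed to formate. If reactive oxygen species (ROS) rise as a result, one good kinase after another could be scored as a failure. This is an extrapolation from Yarrowia, and the wider record is mixed, with extra NADPH often lowering ROS.

The contingency should state that an NADPH-producing enzyme can mask its value by increasing oxidative stress, and test that first. Compare parent and active strain, at least three clones each, with 10 mg/L butylated hydroxytoluene or acetone alone, and assay ROS with dichlorofluorescin diacetate. A gain that favors the kinase strain and carries it past the treated parent would justify keeping it and trying cytosolic superoxide dismutase or glutathione reductase alongside. Measure growth and ROS again in that combined strain, because enzymes that each lower ROS can raise it together.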